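No signal, so no delivery: that is the quick reading when a bacterial protein, fitted with a reporter enzyme, fails to show up inside host cells. Move the reporter to the protein's other end, however, and it may arrive efficiently. The first arrangement possibly hid a delivery signal or upset folding.

Such an experiment reports on the whole engineered object, including the parts added for convenience. Bear that in mind when considering phage display, in which peptides ride on a coat protein of a bacterial virus.

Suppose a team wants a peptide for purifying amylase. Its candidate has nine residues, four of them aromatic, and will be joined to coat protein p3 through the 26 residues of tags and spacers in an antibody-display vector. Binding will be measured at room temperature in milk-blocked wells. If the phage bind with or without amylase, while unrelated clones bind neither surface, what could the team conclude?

Only that this particular fusion is sticky. The peptide, like the bacterial protein, would have been tried in a single arrangement, with the linker as its unexamined passenger. This time the misleading result is too much signal, and the cost could be a perfectly good purification reagent.

A short, water-avoiding peptide can bind blocked wells because of its combination with a long tagged linker. Unrelated clones never test that combination. The evidence is slim and the mechanism unknown, but the supported remedy is to trim the connection.

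The team should remake the phage with three alanines between peptide and p3, then compare dilution series of both versions, particle for particle, on amylase and milk alone. Each vector needs a peptide-free control. Persistent background would direct attention to plastic or milk binding. If it falls while amylase binding remains, they should keep the peptide on its short spacer.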